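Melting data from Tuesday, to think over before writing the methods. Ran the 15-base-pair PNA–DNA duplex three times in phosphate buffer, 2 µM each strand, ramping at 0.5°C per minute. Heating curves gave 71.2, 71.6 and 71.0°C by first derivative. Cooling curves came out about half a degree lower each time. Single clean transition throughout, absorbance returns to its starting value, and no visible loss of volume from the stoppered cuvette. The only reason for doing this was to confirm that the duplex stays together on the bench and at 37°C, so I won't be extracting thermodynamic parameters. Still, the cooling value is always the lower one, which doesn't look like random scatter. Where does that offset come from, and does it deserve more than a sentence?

The offset is almost certainly thermal lag, and one sentence is enough. The solution trails the recorded temperature, so the transition appears slightly high on heating and slightly low on cooling. A half-degree gap means about 0.25°C each way, or 30 seconds of lag at my ramp rate, which is quite reasonable for a cuvette in a heated block. Slightly slow reannealing would act in the same direction, but the single transition, recovered absorbance and unchanged volume give me no reason to suspect a problem with the sample.

If I ever need thermodynamic parameters, I can ramp at 0.2°C per minute with a probe in the solution and expect the gap to shrink. There is no need to repeat anything now. The duplex melts about 34°C above 37°C, so it will stay together there and on the bench under these conditions. Nanomolar working concentrations will lower the melting temperature somewhat, but I have ample margin.

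For the methods, I'll give the buffer composition, pH and wavelength, then write: "The melting temperature, determined from the first derivative of heating curves at 0.5°C per minute with 2 µM of each strand, was 71.3 ± 0.3°C (mean ± SD, n = 3), with cooling values approximately 0.5°C lower."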